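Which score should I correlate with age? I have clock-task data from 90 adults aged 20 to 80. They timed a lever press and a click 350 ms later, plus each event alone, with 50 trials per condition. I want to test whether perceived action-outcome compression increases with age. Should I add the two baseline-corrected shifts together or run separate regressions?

First fit each person's trials with a model that lets them report the wrong event, and see whether it beats the perceptual alternatives. Both of your scores rise with such mistakes. Each mean moves by about the error rate times the delay, so 4% errors would add 28 ms to your summed score. If older adults confuse the events more often, you get an age slope with no perceptual change.

Time everything from the press and keep responses near the other event. Use each person's baseline means and variances to fix normal densities fA and fO, adding 350 ms to the click's mean error. Maximize the likelihood over one p, using (1 − p)fA + p·fO for presses and (1 − p)fO + p·fA for clicks.

Compare AIC against p = 0 and against causal-inference models, both probability matching and model averaging. Call gaps under about 2.5 ties. Fifty trials will contain few mistakes, so simulate your design to check that the models are recoverable.

Then plot p against age, and commit now to running your regression with and without the people best described by false reports. If the slope needs them, you cannot confidently call it perceptual.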